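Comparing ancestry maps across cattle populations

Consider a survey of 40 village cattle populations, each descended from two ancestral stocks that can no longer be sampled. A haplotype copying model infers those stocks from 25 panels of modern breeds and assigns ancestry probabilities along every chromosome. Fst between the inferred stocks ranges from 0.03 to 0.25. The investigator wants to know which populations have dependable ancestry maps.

Across real populations, source Fst may show almost no relationship with expected accuracy. The model recognises a stock through its donors, and a breed equally related to both stocks does little to separate them. The more useful quantity is the panel contrast, Rst.

Assign segments to their likeliest stock, a or b, setting aside fits with almost no minor ancestry. Estimate Weir–Cockerham Fst, written F, between each stock and each panel p. Use site-specific counts, and sum numerators and denominators before dividing. Then average over panels:

Rst = mean of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Rank fits that share comparable panels, since no cutoff is established. Low expected accuracy with low Rst suggests inadequate donors, especially if source Fst is large. With high Rst, consider old admixture or a tiny minor contribution. For the lowest ranks, check whether one breed is closest to both stocks.

Rst is only a modest indicator, supported by limited evidence. Expected accuracy can itself be optimistic, so test it in simulations that withhold the true sources from the donors.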